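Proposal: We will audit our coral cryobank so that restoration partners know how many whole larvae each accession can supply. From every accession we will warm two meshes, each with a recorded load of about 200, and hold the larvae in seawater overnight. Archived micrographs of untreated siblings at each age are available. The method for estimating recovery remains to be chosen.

Review: This scales up from a small sample to a promise about whole individuals. If living portions of an individual can each be mistaken for a complete one, that error is carried into the entire inventory.

Simply counting swimmers would invite this, because vitrified coral larvae can apparently crack into smaller bodies of normal appearance. Partners might receive only a half or a third of the promised stock in whole-larva equivalents, however accurate the loading records.

Please specify that swimmers will be sized before being listed as surviving larvae. At 24 hours, count only directional swimmers shaped like controls. Estimate volumes for an unbiased sample of about 100, and compare them with the age-matched micrographs, provided that these carry a scale. Enter both swimmer yield and the median volume ratio in the catalogue. Where volumes are reduced, label the yield as a maximum for whole larvae.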